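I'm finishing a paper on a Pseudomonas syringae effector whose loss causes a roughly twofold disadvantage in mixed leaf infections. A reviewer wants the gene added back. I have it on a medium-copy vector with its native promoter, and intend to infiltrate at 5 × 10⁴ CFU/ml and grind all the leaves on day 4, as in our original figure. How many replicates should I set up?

Use at least three in each of three experiments, but the harvest date matters more. An added-back gene can appear useless when the defect first shows, partly effective or still ineffective at one week, and fully effective at two. Extra early replicates cannot reveal rescue that has yet to happen.

Grow enough plants to reach the late, symptomatic plateau, and record that as your primary endpoint before inoculating. In bean at your dose, sample days 4, 7 and 14. Only a little evidence backs those dates, so match them to wild-type growth in your host.

At every harvest, collect two separate 1:1 competitions, mutant against wild type and complemented mutant against wild type. Compute the competitive index as the output test/wild-type ratio over the input ratio, and run statistics on its logarithm.

Confirm that the mutant remains attenuated, then ask whether the complemented index exceeds the mutant's and whether it still falls below 1. Show the reviewer confidence intervals, since noise can resemble full rescue. If plasmid loss worries you, score retention and include an empty-vector control.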